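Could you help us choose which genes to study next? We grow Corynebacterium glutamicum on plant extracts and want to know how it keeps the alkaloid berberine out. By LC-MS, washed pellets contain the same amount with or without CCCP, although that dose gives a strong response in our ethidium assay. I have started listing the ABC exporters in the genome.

The customary move is to drop proton-driven pumps now, but CCCP can raise ethidium while missing another compound's efflux. Keep those families listed. Knock down each candidate, fix half the culture to stop transport, and measure berberine. Divide depleted by undepleted accumulation separately for live and fixed cells. A rise only in live cells suggests efflux, while a rise in both suggests leakiness. Then confirm that active protein reverses the rise and an equally expressed inactive mutant does not. The precedent is narrow and mycobacterial, so verify that fixation abolishes your ethidium response to CCCP while preserving a known wall defect.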